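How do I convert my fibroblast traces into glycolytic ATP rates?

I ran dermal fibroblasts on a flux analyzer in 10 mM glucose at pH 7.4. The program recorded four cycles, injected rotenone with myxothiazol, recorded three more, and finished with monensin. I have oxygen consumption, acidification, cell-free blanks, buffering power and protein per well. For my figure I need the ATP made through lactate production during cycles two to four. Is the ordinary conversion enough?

Acidification in these traces comes from lactate leaving the cells with protons and from respiratory CO₂. Once respiration is blocked and monensin is added, a further signal can appear even in cells without sugar. That can inflate maximum glycolytic capacity, so capacity estimates call for identically treated sugar-free wells.

Your cycles two to four precede the first injection. A background measured after the drugs does not apply to them, and the ordinary conversion is right.

Subtract the blanks, then divide acidification in mpH/min by buffering power in mpH/pmol H⁺. Obtain mitochondrial oxygen consumption by subtracting the rate left after rotenone and myxothiazol from the rate in your chosen cycles. Multiply that difference, in pmol O₂/min, by 0.95 and remove it from proton production. This is the correction that matters for your figure, because the fibroblasts were still respiring.

Count one ATP per remaining proton, divide by protein, and average the three cycles. Report the result as basal lactate-linked ATP production in pmol/min/µg.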